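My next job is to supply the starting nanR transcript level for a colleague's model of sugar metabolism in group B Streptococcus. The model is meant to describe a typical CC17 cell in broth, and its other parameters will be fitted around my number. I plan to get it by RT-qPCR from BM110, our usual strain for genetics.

First I need to check my source strain for SagCOH1II, and BM110 lacks it. About 90% of CC17 isolates carry this restriction-modification system, which keeps plasmids out and lifts nanR mRNA by methylation. What makes BM110 handy for genetics would thus make my number too low, and the fit would inherit that error however many replicates I ran.

I will use COH1, confirm carriage in our stock by PCR, and measure nanR against gyrA in the medium and at the OD600 the model assumes. That value goes to my colleague.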